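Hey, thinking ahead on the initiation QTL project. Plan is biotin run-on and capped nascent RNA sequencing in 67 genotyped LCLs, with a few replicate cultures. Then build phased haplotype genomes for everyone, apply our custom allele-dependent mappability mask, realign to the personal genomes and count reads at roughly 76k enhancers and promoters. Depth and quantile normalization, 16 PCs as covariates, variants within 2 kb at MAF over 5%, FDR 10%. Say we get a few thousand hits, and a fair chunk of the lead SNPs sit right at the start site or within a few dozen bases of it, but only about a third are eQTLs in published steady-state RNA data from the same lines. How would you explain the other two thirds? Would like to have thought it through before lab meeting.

Let's start with what we count, which is capped RNA on engaged polymerases near the start site. An eQTL reflects what remains after pause release, processing and decay.

Could we be seeing alignment bias? SNPs near the start site lie inside our reads, so unequal mapping could produce this clustering without any change in transcription. But personal genomes remove the reference advantage, and the mask removes positions where alleles differ in mappability. To explain two thirds of our hits, substantial bias would have to survive both at well over a thousand loci. A few misgenotyped indels or repeats might slip through, but hardly that many. Meanwhile, the initiator and other core promoter elements lie exactly where our SNPs cluster.

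We should also allow for limited eQTL power, which probably hides a sizeable share of small effects. We can check whether the nonsignificant associations still trend in the same direction.

So we'd explain the rest as mostly real initiation effects with little or undetected impact on mature RNA. Many will affect unstable enhancer or antisense transcripts, while redundant enhancers, alternative start sites and later regulatory steps buffer others. For lab meeting, we can split the overlap by element type and strand, expecting it to be highest for sense transcription at promoters.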